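To find out whether ultraviolet light makes a soil bacterium mutate, one irradiates it and counts the mutants. I read today that the customary high dose can show almost nothing where a small dose gives plenty, probably because so many cells die before they can be counted.

My other reading was on delivering editing plasmids by bacterial mating. Extra donors can mean fewer edited recipients, since repeated mating kills them unless the plasmid carries a protective gene. In both methods, the treatment has to leave its target fit to respond.

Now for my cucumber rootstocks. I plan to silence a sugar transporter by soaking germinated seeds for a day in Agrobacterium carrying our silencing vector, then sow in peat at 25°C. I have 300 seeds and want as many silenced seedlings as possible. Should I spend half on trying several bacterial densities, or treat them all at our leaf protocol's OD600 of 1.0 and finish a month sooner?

The quicker route commits living material to a long, strong exposure with nothing milder for comparison. Where a treatment also burdens what it acts on, returns can rise and then fall. My suspension corresponds to the lamp or the donors, and my seeds to the cells receiving them, so I could lose most of my silenced plants and blame the construct. The match is incomplete, though. Nobody has established why dense soaks work badly, and I have no protective gene to add, so I must adjust the dose.

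In bottle gourd, a day's soak works best near OD600 0.4, and 1.0 silences roughly a quarter as many seedlings. For cucumber that is only a suspicion. I'll compare 0.2, 0.4, 0.6, 0.8 and 1.0 in replicate batches, using the phytoene desaturase bleaching reporter and matched empty-vector controls, without vacuum or additives. The remaining seeds will get whichever density gives the most usable silenced seedlings per seed treated.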